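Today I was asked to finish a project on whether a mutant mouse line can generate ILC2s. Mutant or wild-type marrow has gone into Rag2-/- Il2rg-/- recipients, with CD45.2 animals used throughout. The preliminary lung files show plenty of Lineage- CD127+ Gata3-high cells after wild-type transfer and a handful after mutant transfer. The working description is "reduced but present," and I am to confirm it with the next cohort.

That handful might belong to the recipients. These mice can harbor immature lung cells with the same phenotype, so "reduced" could really be "absent." Only some labs see them, which means I must look in ours.

I will include untransplanted mice with matched conditioning and require ST2 and CD25, which the residual cells lack. My final gate should be nearly blank in those mice and full in wild-type recipients. I will write "present" only if mutant counts clearly exceed background. Gata3-high cells without those markers stay unassigned until I genotype them.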